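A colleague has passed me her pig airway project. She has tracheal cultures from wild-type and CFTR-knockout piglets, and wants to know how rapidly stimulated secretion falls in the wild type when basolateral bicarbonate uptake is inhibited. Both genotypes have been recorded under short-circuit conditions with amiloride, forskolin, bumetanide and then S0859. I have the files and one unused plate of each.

Ordinarily I would fit a decay from the addition mark, but that assumes the drug only lowers current. In human bronchial cultures it first produces a small upswing, which persists under CFTR block and can warp the fit. CaCCinh-A01 inhibits it, so calcium-activated chloride channels are suspected. That evidence is slim, and I must check whether these pig cells behave similarly.

I'll compare S0859 against vehicle in CFTR-blocked wild-type inserts, and inspect the knockouts too, noting how long any upswing lasts and where it ends. Subtracting the knockout trace is tempting, but S0859 can lower current in pig cultures lacking CFTR. Unless my control returns to baseline, subtraction would throw away part of the effect she wants.

My default is therefore to fit a plateau plus an exponential after any upswing has passed, confirming that a later start gives a similar apparent τ. I'll use apical CaCCinh-A01 only if it both eliminates the upswing and leaves the forskolin current whole. If most of the fall stays hidden, she gets plateau inhibition alone.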